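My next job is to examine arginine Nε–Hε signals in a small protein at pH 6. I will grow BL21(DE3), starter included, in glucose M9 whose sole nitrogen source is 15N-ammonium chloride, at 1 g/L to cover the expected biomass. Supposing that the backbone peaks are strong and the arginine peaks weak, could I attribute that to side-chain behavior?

A calculated ration of isotope makes me pause, because cells can dilute a fed label with material of their own. Fed arginine can label poorly up to about 40 mg/L despite feedback inhibition, yet exceed 85% at 80–120 mg/L. The cause is uncertain and findings vary between labs, so I would check enrichment in that kind of preparation.

But dilution needs unlabeled atoms to draw on. All my nitrogen comes from labeled ammonium, so homemade arginine will be as enriched as the backbone. I will keep the standard recipe and, if those peaks are weak, look to side-chain effects such as solvent exchange or motion.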